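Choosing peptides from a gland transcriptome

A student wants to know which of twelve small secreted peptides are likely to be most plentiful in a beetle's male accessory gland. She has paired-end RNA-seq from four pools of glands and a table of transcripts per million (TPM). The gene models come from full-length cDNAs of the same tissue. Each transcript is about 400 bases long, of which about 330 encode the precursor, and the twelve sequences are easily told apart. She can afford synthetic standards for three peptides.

Whole-transcript TPM credits a gene with all its reads, whether or not they fall in the coding sequence (CDS). This matters when a short CDS is joined to a long 3′ untranslated region (UTR) with much deeper coverage. The UTR reads can then lift a scarce peptide towards the top of the list. Such genes are better ranked by coding depth, which is the number of aligned bases within the CDS divided by its length.

In these beetle transcripts, however, the CDS occupies about four fifths of the length. Only about 70 bases remain for both UTRs together, and the ends are known from full-length cDNAs of this gland. There is no long UTR in which reads could accumulate, so ordinary TPM is appropriate.

The student should average each gene's TPM across the four pools, sort the means, check that the leaders are consistent among pools, and order standards for the top three. Measuring the secretion against those standards will establish the actual amounts, which also depend on translation, processing and stability.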